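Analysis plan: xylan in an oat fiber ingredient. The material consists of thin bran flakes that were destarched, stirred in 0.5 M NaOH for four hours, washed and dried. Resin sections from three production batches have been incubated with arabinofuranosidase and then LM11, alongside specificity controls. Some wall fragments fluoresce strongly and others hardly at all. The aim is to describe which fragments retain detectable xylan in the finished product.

Fragments will be scored directly from the existing images. Unlabeled walls would call for urea and alkali pretreatment if they still bore their native esters, as in intact developing oat grain, where acetyl groups probably conceal subaleurone xylan even after arabinose is removed. Here, manufacture included hours in sodium hydroxide, so those esters are already gone and no further unmasking is planned.

Using matched acquisition settings, we will classify each fragment by tissue and record it as positive if it exceeds the xylanase control. Fluorescence will not be converted into xylan content.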